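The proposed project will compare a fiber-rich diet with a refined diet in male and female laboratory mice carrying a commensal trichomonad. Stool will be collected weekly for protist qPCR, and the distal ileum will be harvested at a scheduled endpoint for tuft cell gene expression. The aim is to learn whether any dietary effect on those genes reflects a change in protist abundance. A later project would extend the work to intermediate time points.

Abundance will be measured in cecal contents as well as stool. In C57BL/6J mice given Tritrichomonas and Entamoeba muris simultaneously, cecal Tritrichomonas copies are reduced at four weeks while fecal copies are not, and ileal tuft transcripts follow the cecal value. Stool may similarly conceal a dietary effect on burden.

1. At the scheduled necropsy, we will save cecal contents, stool and distal ileum under each animal's identifier. This requires no extra mice. Weekly stool will serve to confirm colonization.

2. About 150 mg of contents or stool will be weighed and suspended in 1.5 mL of stool lysis buffer. It will be bead-beaten for 30 seconds, heated at 95°C for five minutes, bead-beaten again and purified.

3. Trichomonad 18S ribosomal DNA will be quantified against purified amplicon diluted from 10⁷ copies to one. Standard copies/µL will be calculated as (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). We will report copies per gram, without converting to organisms.

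4. Ileal Pou2f3 and Sucnr1 will be measured, and each mouse's values will be plotted against its cecal and fecal copies separately.

5. Expression will be fitted against cecal burden, diet and sex. A line shared by both diets will be read as consistent with a burden explanation. A gap at comparable burdens will point to an additional dietary effect.

6. Fecal copies will be plotted against cecal copies to see whether they rank the mice alike and show the same difference between diets.

Cecal succinate will not be used as a proxy, since it tracks Tritrichomonas burden weakly. Nor will qPCR of ileal contents, which often fails and agrees poorly with cecal burden in naturally colonized mice.

The present transcripts will be interpreted against cecal burden. For the later project, we will request animals solely for cecal sampling only if the paired samples show that stool tracks it poorly.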